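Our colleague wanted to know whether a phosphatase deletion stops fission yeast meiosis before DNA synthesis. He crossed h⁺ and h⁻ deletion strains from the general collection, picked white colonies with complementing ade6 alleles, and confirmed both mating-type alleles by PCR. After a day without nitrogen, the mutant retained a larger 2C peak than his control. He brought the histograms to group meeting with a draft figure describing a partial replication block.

The figure does not yet support that claim. Diploids prepared this way contain cells expressing only P or only M, which can pass for blocked cells, as well as mating cells that add to the higher peaks. White colonies and pooled PCR cannot reveal such mixtures. He should move the deletion into mat1-P and mat1-M parents that each carry the switching-defective H1Δ17 allele, with natMX linked to one locus and hphMX to the other. After crossing, he should select on both antibiotics and starve cultures from fresh colonies, alongside a wild type built identically.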